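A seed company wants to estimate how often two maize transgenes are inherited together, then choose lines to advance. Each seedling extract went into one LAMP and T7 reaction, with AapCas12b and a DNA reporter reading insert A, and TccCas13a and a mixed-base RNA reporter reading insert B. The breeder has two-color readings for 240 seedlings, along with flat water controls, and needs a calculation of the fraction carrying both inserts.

Counting double positives assumes independent channels, but activated AapCas12b can cut mixed-base RNA. If a fraction q of A-only seedlings consequently lights both channels, then

apparent AB fraction = true AB fraction + q × A-only fraction.

Water never activates Cas12b, so it cannot reveal q. Findings vary between laboratories, so run abundant A-only DNA in the complete mixture. If the RNA channel stays at baseline, count normally. Otherwise, retest B using HheCas13a and poly(U), which AapCas12b spares, after verifying usable one-pot HheCas13a signal. Reserve TccCas13a for an internal control, and choose lines from the new counts.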